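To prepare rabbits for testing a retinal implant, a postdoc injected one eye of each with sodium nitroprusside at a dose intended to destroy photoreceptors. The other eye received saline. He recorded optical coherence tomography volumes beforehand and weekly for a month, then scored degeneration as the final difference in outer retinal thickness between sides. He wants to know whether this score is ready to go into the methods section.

The natural first move is a paired test on those differences, which assumes that the saline eye was spared. In ground squirrels, damaging doses of nitroprusside can injure the opposite retina. The evidence is thin and does not establish that rabbits behave alike, but if they do, an animal with two badly damaged retinas could score near zero.

He should begin with the scans he already has. For each eye, he should register several locations to the preinjection volume and compute 1 − final thickness/initial thickness. A masked reader should also search the saline eyes for patches of disrupted outer bands.

The essential addition is a group of matched rabbits given saline in both eyes, ideally randomized alongside his next treated batch. With one value per animal, the drug effect is the mean loss in nitroprusside eyes minus the mean loss in that group. He should compare the treated rabbits' saline eyes with the same group and report how many have lesions. His original score is defensible only if those eyes prove unharmed.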